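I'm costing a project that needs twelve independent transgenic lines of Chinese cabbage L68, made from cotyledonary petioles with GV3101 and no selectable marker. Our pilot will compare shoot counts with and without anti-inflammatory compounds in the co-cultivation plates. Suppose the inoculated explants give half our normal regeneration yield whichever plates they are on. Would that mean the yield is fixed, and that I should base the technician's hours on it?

It would only mean that those compounds, at those doses, did not help during co-cultivation. In your system, 50 µM tenoxicam gives no gain then or during shoot induction, yet it gives about 40% more shoots when supplied to the germinating donor seedlings. Your half yield could thus become roughly 70% of normal.

Extend the pilot before costing anything. Germinate seed for 4–5 days on 50 µM tenoxicam or solvent alone, and omit both from later media. Check auxin on inoculated explants too. At 4 mg/L 6-BA, use 0.5 mg/L NAA for co-cultivation and induction, without counting on the two improvements being additive. After 25–30 days of induction, score total and transgenic shoots by parent explant.

Your budget depends on independent lines, which need not rise with total shoots. At about 2% transgenic, twelve positives take around 600 shoots, and you will need more if some share an origin. Keep tenoxicam if it beats solvent for independent transgenic shoots per explant, and calculate the hours from the better treatment's rate.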